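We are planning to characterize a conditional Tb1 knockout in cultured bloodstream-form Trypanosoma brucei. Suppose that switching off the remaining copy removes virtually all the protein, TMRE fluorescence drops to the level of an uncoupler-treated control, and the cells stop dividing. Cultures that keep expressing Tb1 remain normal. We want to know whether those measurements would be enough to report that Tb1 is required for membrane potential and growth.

Work forward from the source of the signal. In bloodstream cells, the FoF1-ATPase hydrolyzes imported ATP to maintain the mitochondrial membrane potential. TMRE accumulates in response to that potential, and the cells need the potential to grow.

As long as enough enzyme remains, both readouts can stay normal, even with over 90% of Tb1 gone. That is when a drug challenge is useful, and carboxyatractyloside is the one to choose, with an IC50 shift of tenfold or more against oligomycin's twofold.

Your supposed cells have passed that point. With virtually no Tb1, staining has collapsed and division has stopped, so the defect is already visible. A viability IC50 would also be hard to interpret when even the drug-free wells fail to grow.

Use the ordinary calculation, taking the uncoupled sample as background:

Fraction of signal retained = (depleted − uncoupled) / (expressing − uncoupled).

Measure TMRE in cells that are still intact, and present that fraction beside the growth curves and evidence of protein depletion. With a value near zero and growth arrested, skip the drug test and report that Tb1 is required for both membrane potential and growth.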